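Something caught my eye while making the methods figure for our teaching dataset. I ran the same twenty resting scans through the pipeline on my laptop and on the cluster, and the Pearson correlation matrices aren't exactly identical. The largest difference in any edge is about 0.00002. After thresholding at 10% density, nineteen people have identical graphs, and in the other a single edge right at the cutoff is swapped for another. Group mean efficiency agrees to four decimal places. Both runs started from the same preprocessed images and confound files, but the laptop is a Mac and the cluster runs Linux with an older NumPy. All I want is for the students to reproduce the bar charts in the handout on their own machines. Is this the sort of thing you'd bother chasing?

No, I wouldn't chase it. Differences of 0.00002 are consistent with ordinary floating point rounding across platforms and numerical libraries, especially if any step uses single precision. The swapped edge follows naturally, since two nearly tied correlations at the cutoff can change order. With mean efficiency agreeing to four decimal places, the bar charts will look identical.

Report values to two or three decimals in the handout, note the package versions you used, and tell students that the last digits may vary between machines. If you include an automatic check, compare the group means with a tolerance of about 0.001 rather than testing for exact equality. Should any chart use a randomised step, such as Louvain modularity or null networks, fix the seed too, as that can cause more visible variation.

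It's also handy to supply your correlation matrices, so anyone who gets stuck on installation or denoising can still make the charts.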